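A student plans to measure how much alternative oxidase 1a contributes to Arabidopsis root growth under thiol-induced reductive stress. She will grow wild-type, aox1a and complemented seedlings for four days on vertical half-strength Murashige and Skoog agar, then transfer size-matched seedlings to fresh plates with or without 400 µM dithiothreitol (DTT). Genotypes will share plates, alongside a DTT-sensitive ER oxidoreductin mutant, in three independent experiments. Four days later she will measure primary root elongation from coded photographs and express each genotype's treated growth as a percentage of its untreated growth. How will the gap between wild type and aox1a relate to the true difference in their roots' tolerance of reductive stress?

DTT oxidises in air, and the trace metals in Murashige and Skoog medium speed this up, so the roots will not experience a steady 400 µM for four days. The question is whether that decline could erase or distort the difference between genotypes.

To erase it, the DTT would have to disappear before it affected growth. That is unlikely on fresh plates, because the medium is mildly acidic, around pH 5.7, where very little DTT is in the readily oxidised thiolate form. Growth lost early also still counts in the final elongation. The sensitive oxidoreductin mutant will show whether each batch delivered an effective stress. To create a false difference, the decline would have to expose the genotypes to different doses, but they share plates and so experience essentially the same time course.

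The gap should therefore be a fair measure of the difference in root tolerance under this treatment. Size matching and expressing growth relative to each genotype's untreated control account for differences in starting size and ordinary growth rate, while coded photographs prevent measurement bias. If aox1a retains a smaller percentage of its growth than wild type across the three experiments, and complementation restores it, she can conclude that alternative oxidase 1a supports root growth under DTT stress, with the gap estimating its contribution at this dose.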